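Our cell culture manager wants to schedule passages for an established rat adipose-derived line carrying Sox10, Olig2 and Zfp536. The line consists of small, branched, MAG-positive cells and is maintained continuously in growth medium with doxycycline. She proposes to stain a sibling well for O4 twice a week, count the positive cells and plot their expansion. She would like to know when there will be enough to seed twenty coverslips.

Count O4-positive cells over the same area at every time point, just as she proposes. O4 is misleading when used to decide whether a Sox10-containing cocktail has converted rat adipose stromal cells, because Sox10 alone induces it in flat, dividing cells. Here, shape and MAG already characterize the line, doxycycline is maintained, and with all three factors O4 follows the change in shape. She is only measuring expansion, so no new conversion controls are needed. Approve the plan and set the seeding date from her growth curve.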